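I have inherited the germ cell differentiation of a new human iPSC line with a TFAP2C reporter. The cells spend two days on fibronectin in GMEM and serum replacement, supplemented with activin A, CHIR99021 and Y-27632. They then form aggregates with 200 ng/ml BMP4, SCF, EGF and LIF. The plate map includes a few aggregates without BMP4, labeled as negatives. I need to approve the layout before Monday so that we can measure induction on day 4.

Could those negative wells turn out to be productive? That worry arises when cells have already received BMP4 together with a WNT agonist, because further BMP4 can then suppress germ cell formation in some lines. Our preinduction has the WNT agonist, CHIR99021, but contains no BMP4. The aggregate medium is therefore the first added source of a signal that specification requires, and leaving it out should give few or no germ cell-like cells. I will keep 200 ng/ml, keep the BMP4-free negatives, and approve the plate as drawn.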